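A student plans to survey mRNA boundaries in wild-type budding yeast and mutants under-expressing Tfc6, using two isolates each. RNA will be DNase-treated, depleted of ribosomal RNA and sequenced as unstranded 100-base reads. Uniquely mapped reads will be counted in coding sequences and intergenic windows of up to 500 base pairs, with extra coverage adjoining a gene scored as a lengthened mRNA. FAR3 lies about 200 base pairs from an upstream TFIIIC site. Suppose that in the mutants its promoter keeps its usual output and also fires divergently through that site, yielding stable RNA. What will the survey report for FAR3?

At first sight, the survey should report FAR3 as unchanged. Its promoter makes the usual amount of the usual mRNA, so coding-sequence counts should be similar in mutants and wild type.

The difficulty is the divergent RNA. It starts at the same promoter and runs away from FAR3 on the opposite strand, through the TFIIIC site about 200 base pairs upstream. Being stable, it will contribute reads to the intergenic window adjoining the gene. An unstranded library cannot show which way those reads were transcribed, and unique mapping only establishes their location. There may be a dip in coverage between the two start sites, but counting in windows of up to 500 base pairs will conceal it. The extra upstream coverage therefore meets the student's rule for a longer mRNA. Both mutant isolates will agree, since both make the divergent RNA.

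Strand-specific sequencing would separate the two possibilities, because a true extension lies on the FAR3 strand and this transcript lies on the other. A northern blot with strand-specific probes, or 5′ RACE, would confirm that the mRNA retains its normal size or start.

As designed, the survey will report a 5′-extended FAR3 mRNA in the mutants, with roughly unchanged coding-sequence counts. The extension will be false: FAR3 mRNA is unaltered, and the added signal belongs to a separate, divergent transcript.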